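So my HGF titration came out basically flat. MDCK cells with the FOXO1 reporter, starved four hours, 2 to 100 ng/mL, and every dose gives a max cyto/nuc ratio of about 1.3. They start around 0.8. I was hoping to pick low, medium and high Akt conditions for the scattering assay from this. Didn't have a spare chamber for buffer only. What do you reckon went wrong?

Probably nothing went wrong except the dose range. MDCK cells are very sensitive to HGF, and FOXO1 reporters saturate at modest Akt activity, so 2 ng/mL may already reach the ceiling. A shift from 0.8 to 1.3 is a believable full response.

Without buffer alone, though, you can't exclude a response to the addition itself, from shear, temperature or something in the diluent. Less likely, background or nuclear signal spilling into your cytoplasmic ring is compressing the ratios.

Go back to the movies first. Subtract background, check the masks, and compare time to half-maximum, late ratio and fraction responding. Doses with identical peaks often differ in duration, and dose-dependent kinetics would argue against a pipetting artefact.

Next time, run buffer, 0.03, 0.1, 0.3, 1, 3 and 20 ng/mL, plus 20 after an hour in 1 µM MK-2206. Dilute in warm medium with 0.1% BSA, because dilute HGF sticks to plastic, and add equal volumes. If buffer also reaches 1.3, use smaller, gentler additions of equilibrated medium. First-hour export isn't all Akt in some cells, so if your MK-2206 chamber shows an early rise, score a median after that subsides instead of the maximum.

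For scattering, choose doses by the response over several hours in the assay's own medium, backed by a pAkt blot if the reporter stays saturated. HGF dose also changes ERK signalling, so to vary Akt specifically, hold HGF at 10 to 20 ng/mL and titrate MK-2206.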